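Have you ever wondered whether identical treatment can be unfair? Lung cells from donors need supporting fibroblasts in culture. Give stem-cell-derived lung cells those same companions, for consistency, and they lose identity markers, looking less like the donor cells than they otherwise would.

Or take light-driven catalysts, compared in a DMSO-rich solvent so that the greasy ones dissolve. One catalyst, deazaflavin, attacks that solvent and decomposes faster as a result, so its activity is understated. Each time, accommodating one candidate penalises another. That brings me to your plan.

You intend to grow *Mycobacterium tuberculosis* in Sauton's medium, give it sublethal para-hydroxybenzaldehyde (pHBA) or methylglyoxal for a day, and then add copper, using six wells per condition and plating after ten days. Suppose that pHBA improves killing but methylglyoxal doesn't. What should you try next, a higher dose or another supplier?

Both options keep the condition that your two compounds are made to share. The preliminary day accommodates pHBA, as the fibroblasts do donor cells and DMSO the greasy catalysts. Methylglyoxal pays for it, and you could end up abandoning a real sensitizer.

Indeed, methylglyoxal given early leaves more survivors than copper alone, perhaps by inducing defences, though that's unproven. Given with copper, it increases killing. So keep your sublethal dose, dilute it freshly, and add it at the same moment as a copper series around 30 µM. Retain a pretreated set for comparison, with controls for each timing. Leave pHBA at 1.2 mM, 24 hours ahead, because adding it simultaneously appears to protect.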